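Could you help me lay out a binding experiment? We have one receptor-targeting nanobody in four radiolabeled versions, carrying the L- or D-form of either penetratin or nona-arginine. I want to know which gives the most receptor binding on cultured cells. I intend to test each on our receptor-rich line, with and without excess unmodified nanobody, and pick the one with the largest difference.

Give each of the four conjugates its own blocked and unblocked wells on verified receptor-free cells, ideally a knockout of your line.

The largest difference needn't mean the most receptor binding. With an anti-EGFR nanobody bearing L-penetratin, unmodified nanobody blocks some binding even on nominally negative HEK293 monolayers. A blockable signal can't be taken as a receptor signal, or even as a minimum for one. That effect isn't established for your other versions, but peptides and stereoisomers behave differently, so one control cannot cover all four.

Run both lines side by side with matched cell numbers, concentrations, incubation and washes. For each conjugate, calculate unblocked minus blocked counts on each line. A knockout difference beyond replicate scatter reveals receptor-independent blockable signal.

Wherever you see that, try first taking the knockout difference away from the positive-line difference. Treat the answer as an estimate, since the approach is unproven and needs the displaceable background to match between lines.

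Lay out all sixteen conditions in replicate, and compare your candidates with raw and adjusted values both in view.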